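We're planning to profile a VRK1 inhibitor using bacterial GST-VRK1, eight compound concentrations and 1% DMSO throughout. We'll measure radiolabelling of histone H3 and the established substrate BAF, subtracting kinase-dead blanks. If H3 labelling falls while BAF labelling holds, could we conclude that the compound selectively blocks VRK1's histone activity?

Both curves would rest on an enzyme with a sizeable extra domain, and such additions can distort one function while sparing others. A Toxoplasma kinase fitted with a fluorescent degradation tag can already be defective for parasite movement, probably from bulk, yet remain usable in other tests.

Here the distorted function could be H3 labelling, so you might be inhibiting something that native VRK1 scarcely does. GST-VRK1 can radiolabel H3 when untagged enzyme doesn't, with no difference on its established substrate. The cause is unknown, and your blanks can't reveal it.

Before dosing, cleave half your stock, remove GST and protease, and mock-treat the other half. Compare H3/BAF ratios at equal molarity in the linear range. If H3 labelling persists, run the inhibitor against cleaved enzyme. If it alone disappears, any selective inhibition describes only the tagged preparation.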